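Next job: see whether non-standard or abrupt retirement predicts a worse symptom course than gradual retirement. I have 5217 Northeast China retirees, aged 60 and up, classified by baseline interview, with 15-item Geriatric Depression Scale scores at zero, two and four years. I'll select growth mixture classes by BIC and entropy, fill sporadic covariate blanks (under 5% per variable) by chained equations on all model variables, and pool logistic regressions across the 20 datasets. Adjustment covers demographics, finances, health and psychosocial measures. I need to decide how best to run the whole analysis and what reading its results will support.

Your sample is ample, and with so few covariate blanks, 20 imputations that include the outcome should be enough. The choices that matter more concern the classes and the adjustment.

Three waves support linear trajectories but little more, and skewed depression scores can generate extra classes that BIC will reward. Assigning people to their likeliest class also ignores uncertainty, usually weakening associations. With entropy around 0.8 or higher and reasonably large classes, that should be modest and is unlikely to reverse a clear result.

Finances, health and psychosocial measures were recorded after retirement, so they may be consequences of it as well as stand-ins for its causes. Adjusting for them could shrink the odds ratio appreciably. That matters for a causal claim, but the adjusted model still answers whether retirement pattern adds predictive information.

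Finally, if the 5217 are only those who completed every wave, you may have lost some of the most depressed. To create an association, that loss would have to depend substantially on both retirement pattern and symptom course. Compare retention across groups, and weight for it if it differs.

I'd go ahead with the plan. Fit one to about five linear classes with many random starts, using all available scores, and check class size and stability alongside BIC and entropy. Impute with class membership and retirement pattern included, then fit logistic models, multinomial if there are more than two classes, with gradual retirement and the low, stable class as references. Pool by Rubin's rules and report crude, demographic and fully adjusted estimates. A three-step correction for misclassification and a mixed model with a retirement-by-time term make useful checks. Odds ratios clearly above one for a worsening class would support saying that abrupt or non-standard retirement predicts a worse four-year course in these retirees, without establishing that it causes one.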